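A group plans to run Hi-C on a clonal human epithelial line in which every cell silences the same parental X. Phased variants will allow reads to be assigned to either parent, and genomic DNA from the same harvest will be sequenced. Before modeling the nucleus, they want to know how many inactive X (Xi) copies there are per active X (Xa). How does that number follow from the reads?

First separate the pairs joining different chromosomes (trans) from those within one chromosome (cis). The reason lies in how the reads arise.

A Hi-C pair records a ligation, so a chromosome's count equals its copy number times its yield of recovered ligation ends per copy. A ratio of counts gives a ratio of copies only when the yields match. In DNase Hi-C of hybrid mouse fibroblasts they do not: cis pairs inflate the Xi total by roughly 10–20%, while trans pairs put balanced cells within a few percent of 1. Human epithelial cells may behave similarly.

Next, cancel any general preference for one parent's reads. Let I and A count deduplicated, confidently mapped trans read ends from the parents supplying the Xi and Xa. Dividing the X ratio by the genome-wide ratio gives:

Xi/Xa = [I(X)/A(X)] / [I(genome)/A(genome)]

This division cannot cancel a yield difference peculiar to the X, which is why the sorting comes first.

Calculate the ratio again from all pairs and from the genomic DNA. Use the trans value in the model if the DNA agrees, and otherwise use the DNA value.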